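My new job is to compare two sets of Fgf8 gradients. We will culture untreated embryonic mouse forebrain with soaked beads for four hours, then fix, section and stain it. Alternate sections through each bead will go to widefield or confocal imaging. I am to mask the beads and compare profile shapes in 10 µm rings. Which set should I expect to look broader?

Most people would worry about uneven loading, but every bead contributes to both sets.

What catches my eye is that I'm judging a developing process at one endpoint, with its source hidden. Differences that arise early can fade or reverse before anyone looks. In heparanase-treated forebrain, for instance, the gradient starts above control and then nearly vanishes, while the bead loses about half its signal, so a late comparison mixes up source and tissue.

For that to happen, though, the groups must have different histories in culture. Mine share the same tissue and the same beads, and part company only after fixation. There is no interval in which one set's source could run down faster.

I expect the widefield profiles to look somewhat broader, if anything, because they include out-of-focus light. I'll keep the four-hour endpoint, mask the beads, and compare shapes in pairs from each explant.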